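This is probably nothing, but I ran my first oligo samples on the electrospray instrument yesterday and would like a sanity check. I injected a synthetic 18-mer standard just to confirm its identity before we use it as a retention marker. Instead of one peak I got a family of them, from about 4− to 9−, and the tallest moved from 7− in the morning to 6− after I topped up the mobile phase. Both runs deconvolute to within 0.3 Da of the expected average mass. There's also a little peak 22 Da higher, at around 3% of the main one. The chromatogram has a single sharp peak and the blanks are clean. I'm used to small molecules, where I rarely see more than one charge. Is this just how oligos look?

Yes, that's just how oligos look, and yours sounds like a good run. An 18-mer has a backbone full of acidic phosphates, and individual molecules leave the electrospray droplets with different numbers of protons removed. A family from 4− to 9− is entirely ordinary, and each peak is the same compound at a different m/z.

The tallest charge state depends on pH, ion-pairing reagent concentration and source conditions, so a move from 7− to 6− after topping up the mobile phase is unsurprising. The deconvoluted mass is what matters, and agreement within 0.3 Da in both runs is a good match. The peak 22 Da higher is the sodium adduct, in which sodium replaces a proton, and 3% is comfortably low. You may sometimes see potassium at 38 Da higher too.

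With a single sharp chromatographic peak and clean blanks, you can go ahead and use it as your retention marker. Save these spectra as a reference and inject the standard at the start of each batch, since retention can shift a little between mobile phase preparations. If you later want to compare amounts, use UV area or sum the same set of charge states each time.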